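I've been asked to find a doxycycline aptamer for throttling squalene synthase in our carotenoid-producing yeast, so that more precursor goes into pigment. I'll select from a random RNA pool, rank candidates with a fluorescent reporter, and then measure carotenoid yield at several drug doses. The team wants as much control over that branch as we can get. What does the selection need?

My instinct is Capture-SELEX, and I'll keep it, since it gives many more working switches than a column. But I need just one excellent switch. I know of a doxycycline library where capture leaves an unusually strong yeast regulator too rare to pick up. That RNA sticks poorly to the capture oligo, which is probably the reason. I shouldn't conclude that poor dockers are generally strong, but plenty of hits won't prove I've found the best one either.

Would my beads lose such an RNA? I can label a known aptamer that has our docking sequence tied up in its fold, plus an RNA that captures well, load equal amounts on separate aliquots, and compare the retained signal.

If they're close, extra RNA and screening go into capture. If the folded one is far lower, a column is a reasonable gamble. I'd presort for expression without doxycycline and test around 100 single clones from each of rounds 6, 8 and 10, even if those pools look dead.

I'll order the two control RNAs now and hold off on resin until I've compared them.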